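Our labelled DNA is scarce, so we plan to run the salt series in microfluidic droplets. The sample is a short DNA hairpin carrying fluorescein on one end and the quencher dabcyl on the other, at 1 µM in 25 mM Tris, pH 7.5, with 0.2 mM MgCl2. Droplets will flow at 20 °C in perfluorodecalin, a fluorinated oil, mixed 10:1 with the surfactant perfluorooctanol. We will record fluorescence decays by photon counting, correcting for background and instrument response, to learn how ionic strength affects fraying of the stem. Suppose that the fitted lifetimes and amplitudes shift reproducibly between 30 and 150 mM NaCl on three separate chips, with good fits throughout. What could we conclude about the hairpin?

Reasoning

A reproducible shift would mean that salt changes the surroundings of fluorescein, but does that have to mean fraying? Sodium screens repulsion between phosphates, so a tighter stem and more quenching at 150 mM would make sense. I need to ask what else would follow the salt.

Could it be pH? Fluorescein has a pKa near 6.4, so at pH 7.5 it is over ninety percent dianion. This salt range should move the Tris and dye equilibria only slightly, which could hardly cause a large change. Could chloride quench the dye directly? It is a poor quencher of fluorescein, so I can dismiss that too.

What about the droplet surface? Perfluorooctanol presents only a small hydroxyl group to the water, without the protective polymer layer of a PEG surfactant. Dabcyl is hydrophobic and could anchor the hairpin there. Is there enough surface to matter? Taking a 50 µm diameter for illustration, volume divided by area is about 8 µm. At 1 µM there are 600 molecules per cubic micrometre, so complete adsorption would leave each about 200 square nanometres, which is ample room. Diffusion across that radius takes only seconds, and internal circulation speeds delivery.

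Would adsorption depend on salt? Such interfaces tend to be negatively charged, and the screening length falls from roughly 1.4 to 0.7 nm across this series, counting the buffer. That gives the surface a way to imitate a salt effect, on every chip and with excellent fits. Does it tell me which measurements to trust? No, because weaker repulsion might bring more DNA to the wall, while a looser stem at low salt might expose more bases to stick there.

Only measurement can settle this, and what has been measured points to the low-salt end. With perfluorodecalin and perfluorooctanol, a hairpin whose bulk decay ignores salt can show altered decays when salt is scarce, then regain its bulk behaviour around 150 mM NaCl. Adsorption remains a suspected cause, and that concentration rests on a narrow base, so it is a starting point for your sequence.

The shift would therefore establish nothing yet about fraying, and the 30 mM result is the likelier to mislead. Measure both extremes in a few microlitres of oil-free sample, running droplets only at 150 mM until you have the answer. I think it quite likely that the shift will shrink or vanish without the oil.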